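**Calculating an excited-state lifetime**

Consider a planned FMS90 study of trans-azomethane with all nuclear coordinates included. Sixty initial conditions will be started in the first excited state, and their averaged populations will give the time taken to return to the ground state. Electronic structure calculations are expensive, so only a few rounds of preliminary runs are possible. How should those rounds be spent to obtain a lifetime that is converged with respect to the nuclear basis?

Spend them on the coupling threshold, csthresh. Lower it in stages, reusing the same initial conditions, until the populations cease to change. Azomethane populations converge in this way, and a poorly chosen csthresh can affect them more than the overlap threshold does. Keep poptospawn, the population a function needs before it may spawn, at or below 0.01.

It is tempting to raise the overlap threshold, omax, as well, since it appears to limit redundancy. However, it serves in two opposing comparisons. A child's overlap with its parent must exceed omax at the spawning point, while its overlaps with existing functions must fall below omax after back-propagation. Relaxing either requirement tightens the other. In a two-dimensional butatriene cation model, both 0.9 and 0.1 exclude useful children and lengthen the apparent lifetime.

The effect of such extremes in full-dimensional molecules is not established, but staying within about 0.4–0.6 is a cheap precaution. Azomethane populations are insensitive to omax near 0.6, so fix it there without fine-tuning and take the lifetime from the runs with converged csthresh.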